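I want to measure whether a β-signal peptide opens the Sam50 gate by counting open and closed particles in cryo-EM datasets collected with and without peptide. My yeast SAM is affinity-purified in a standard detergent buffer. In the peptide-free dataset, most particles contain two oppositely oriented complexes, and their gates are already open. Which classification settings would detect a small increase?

Fix the sample before counting. Those inverted pairs are probably detergent artifacts joined at the gate strands, so classification cannot separate the peptide's effect from the partner's.

Purify fresh SAM with 200 mM arginine throughout solubilization, affinity washing and elution. Remove it during gel filtration, then split the sample for peptide addition. Confirm monomer enrichment against an arginine-free preparation by blue-native PAGE after concentrating, and count only single complexes, since some dimers will survive. Should enrichment be poor, a thermal stability and aggregation screen can nominate other additives to try during extraction.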